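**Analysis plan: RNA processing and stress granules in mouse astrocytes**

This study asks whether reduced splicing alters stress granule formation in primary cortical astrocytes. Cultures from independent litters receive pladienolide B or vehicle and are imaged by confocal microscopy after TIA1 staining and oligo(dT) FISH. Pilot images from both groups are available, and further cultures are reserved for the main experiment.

**Primary comparison.** We will compare drug with vehicle after arsenite (0.25 mM, final 30 minutes), running both unchallenged groups in parallel. Resting cultures have too few granules to reveal the suppression expected from splicing inhibition.

**Outcomes.** Percentage of positive cells and granule area will be recorded after 6 and 24 hours of pretreatment. Areas will be nested within culture preparations.

**Classification.** TIA1 and poly(A) do not establish identity. Drug-induced puncta will be termed "stress-like granules" pending comparison with arsenite granules for eIF3b, eIF4B and RPS6 enrichment, cycloheximide and ISRIB sensitivity, and eIF2α phosphorylation. These criteria will be judged jointly, because noncanonical granules can fail some.

**Confirmation.** Suppression must recur with isoginkgetin, Sf3b1 knockdown and a thapsigargin challenge. Attributing it to mRNA depletion will require lower cytoplasmic FISH signal, preserved eIF2α phosphorylation under arsenite, and recovery after washout. Ethynyluridine incorporation will assess transcription.

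**Limitations.** Support comes largely from one human cancer line, so doses and times will first be titrated in astrocytes.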